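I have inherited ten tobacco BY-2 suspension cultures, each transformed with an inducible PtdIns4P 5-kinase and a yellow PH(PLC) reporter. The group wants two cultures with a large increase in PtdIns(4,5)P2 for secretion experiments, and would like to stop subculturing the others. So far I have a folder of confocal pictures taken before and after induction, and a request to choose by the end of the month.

I could choose by membrane fluorescence, but this reporter can miss a huge kinase-driven increase in Arabidopsis roots. Whether BY-2 behaves likewise needs checking against lipids, so nothing gets discarded yet. I'll label all ten cultures and the parent with ³²P, induced and mock, in triplicate, then separate the lipids by thin-layer chromatography. I'll keep cultures with normal mock levels whose PtdInsP2 share of labeled phospholipid and PtdInsP2/PtdInsP ratio rise reproducibly beyond the parent's. A PtdIns4P reporter leaving the plasma membrane would support that choice.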